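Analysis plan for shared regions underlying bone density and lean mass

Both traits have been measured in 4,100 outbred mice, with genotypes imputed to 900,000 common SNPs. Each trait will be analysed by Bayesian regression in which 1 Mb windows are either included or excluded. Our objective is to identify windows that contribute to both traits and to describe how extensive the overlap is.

Ordinarily the included proportion is learned from all markers, but with SNPs so far exceeding mice, a common variance can activate nearly every window and manufacture overlap. Window-specific variances instead anchor the proportion near its initial setting.

For each trait, we will therefore estimate it on approximately 50,000 uniformly spaced SNPs under a common variance, initialising at 0.04 and 0.4. Overlap will come from full-density runs with each proportion frozen at its posterior mean. Because this procedure is unvalidated on real traits, we will first confirm that it retrieves known proportions simulated on these genotypes.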